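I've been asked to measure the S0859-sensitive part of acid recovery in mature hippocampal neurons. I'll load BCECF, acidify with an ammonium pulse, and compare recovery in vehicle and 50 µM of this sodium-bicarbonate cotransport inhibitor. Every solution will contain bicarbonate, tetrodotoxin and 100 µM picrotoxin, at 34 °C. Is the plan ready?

This is attribution by subtraction, which fails when a blocker changes a second contributor to the signal. N-type calcium channel blockers do that in dendrites, widening the spike and letting calcium in elsewhere.

S0859 has its own second action: 50 µM can abolish postsynaptic GABA-A responses within minutes, sparing glutamatergic currents. Those receptors pass bicarbonate and govern firing, so losing them could alter pH and masquerade as a transport effect.

They would have to be conducting first, though. Picrotoxin blocks them throughout, in both groups, so S0859 has no GABA-A current left to remove. I'll run the assay as written, comparing recovery rates at the same intracellular pH.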